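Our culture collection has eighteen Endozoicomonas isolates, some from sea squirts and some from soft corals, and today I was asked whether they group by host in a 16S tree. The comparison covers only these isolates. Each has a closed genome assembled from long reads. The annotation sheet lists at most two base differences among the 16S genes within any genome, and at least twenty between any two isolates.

What could make this tree reflect something other than relationships among strains? In Endozoicomonas, I would worry about one genome carrying 16S copies so different that they land in separate clades. Sampling one copy here and another there could then create or conceal a host pattern.

The annotation sheet settles that. I have every copy from every isolate, and copies within a genome differ by two bases at most, against twenty or more between isolates. Each genome's copies will cluster together, so any of them can stand for the strain. There are also no outside Endozoicomonas sequences of unknown type to accommodate. Sorting and filtering by copy type would gain me nothing.

I'll take one full-length sequence per isolate, add Hahella as an outgroup, align them, and infer a maximum-likelihood tree under GTR with gamma-distributed rates and 1,000 bootstraps. Then I'll label the tips by host and look for supported groups. All eighteen isolates stay in, and my conclusion will concern sea squirts versus soft corals within this collection.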